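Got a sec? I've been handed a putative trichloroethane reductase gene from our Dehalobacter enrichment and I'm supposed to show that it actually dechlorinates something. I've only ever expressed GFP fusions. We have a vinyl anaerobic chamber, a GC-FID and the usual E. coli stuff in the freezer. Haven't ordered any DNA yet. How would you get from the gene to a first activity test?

I'd express it from a trc promoter in DH5α, alongside the btuCEDFB B12 uptake genes. This can give much more active enzyme than pET in BL21(DE3), possibly because folding and cofactor loading keep pace. Enzymes may differ, so try the same plasmids in both strains.

- Order the gene codon optimized in pTrcHisA, without its Tat signal peptide. Skip the RdhB anchor.
- Clone btuCEDFB into high-copy pRSFDuet. Though nominally T7-driven, it can improve cobalamin loading in DH5α. Native uptake may suffice for a first test.
- If you can get an iron-sulfur assembly strain (ΔiscR or Suf-enhanced), try that first, with pBAD42-BtuCEDFB from the Booker lab and 0.2% arabinose at OD 0.3.
- Grow in rich medium, adding 1 µM hydroxocobalamin at OD 0.4 to 0.6. At OD 0.8 to 1.0, chill, seal, purge with nitrogen, and add 1 mM IPTG and 0.1 mM each of ferrous iron and cysteine. Leave overnight at 15 °C.
- Lyse in the chamber. Assay lysate in Tris, pH 7.5, with 2 mM methyl viologen, 2 mM titanium(III) citrate and 0.5 mM substrate, using glass vials with PTFE-lined seals.
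- Test both trichloroethanes separately, sampling headspace at 1 and 24 hours. Look for 1,1-dichloroethane from the 1,1,1 isomer, and 1,2-dichloroethane or vinyl chloride from 1,1,2.

Include boiled and empty-vector lysates, because reduced B12 itself dechlorinates, and use enrichment extract as your positive control. If only that works, check solubility and cobalt loading, and try chloroform and 1,1-dichloroethane before moving to Bacillus megaterium.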